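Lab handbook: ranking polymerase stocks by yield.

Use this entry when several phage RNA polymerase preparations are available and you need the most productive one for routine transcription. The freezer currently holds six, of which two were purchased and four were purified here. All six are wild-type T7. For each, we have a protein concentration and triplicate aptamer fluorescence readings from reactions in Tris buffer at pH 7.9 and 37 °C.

We normally rank in standard T7 buffer, which can shortchange newly mined polymerases severalfold if they peak near pH 6.5. These stocks are all T7 itself, so the buffer suits them equally and no acidic screen is needed.

1. Compare reactions containing equal amounts of protein, so that differences reflect preparation quality.
2. Subtract the no-enzyme blank and rank the means, because background inflates weak signals.
3. Check the leader's purified product on a denaturing gel, because fluorescence does not establish length.
4. Adopt that stock if its RNA is intact.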